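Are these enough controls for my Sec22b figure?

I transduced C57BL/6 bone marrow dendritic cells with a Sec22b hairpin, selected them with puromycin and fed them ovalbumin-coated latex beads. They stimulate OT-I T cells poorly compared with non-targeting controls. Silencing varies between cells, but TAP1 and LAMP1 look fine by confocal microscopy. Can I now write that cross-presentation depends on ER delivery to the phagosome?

Best answer: You still need to examine storage endosomes. They can almost vanish after this knockdown despite normal TAP1 and LAMP1. Losing their aminopeptidase, IRAP, hastens phagosome maturation and reduces cross-presentation even when ER proteins arrive.

Label IRAP and syntaxin 6 alongside Sec22b, image both groups identically without saturation, and graph each cell's mean marker signals against its Sec22b. Your patchy silencing provides the dose range. If both decline together with Sec22b, you have a competing explanation, whereas normal staining argues against it. This concern rests on one hairpin, with causation unproven, so test rescue with hairpin-resistant Sec22b.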